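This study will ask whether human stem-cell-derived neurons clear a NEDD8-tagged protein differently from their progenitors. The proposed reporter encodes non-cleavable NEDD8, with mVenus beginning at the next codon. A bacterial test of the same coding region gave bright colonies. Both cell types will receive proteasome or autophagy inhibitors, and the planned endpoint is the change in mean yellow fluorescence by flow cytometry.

A cell's reporter signal is the amount of protein multiplied by the light each molecule gives. Joining non-cleavable NEDD8 directly to GFP's N-terminus sharply lowers the second factor in mammalian cells, concealing most accumulation. Bright colonies offer no reassurance, since E. coli does not show the defect.

We will therefore insert an eight-residue spacer before mVenus. Support for this remedy is limited to EGFP in one mouse line, so we will validate it separately in neurons and progenitors.

Each cell type will receive vehicle or 10 µM MLN7243 for two to three hours. Matched aliquots will undergo cytometry and immunoblotting within the linear range. We will divide the gain in mean fluorescence by the gain in fusion band intensity and compare the result with that of a known fluorescent, destabilized mVenus on the same membrane. A severalfold deficit will trigger a new spacer or a switch to blots as the endpoint.

A cycloheximide chase must also show that the spaced protein is still short-lived. No pathway will be called inactive in either cell type without confirmation by blot.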